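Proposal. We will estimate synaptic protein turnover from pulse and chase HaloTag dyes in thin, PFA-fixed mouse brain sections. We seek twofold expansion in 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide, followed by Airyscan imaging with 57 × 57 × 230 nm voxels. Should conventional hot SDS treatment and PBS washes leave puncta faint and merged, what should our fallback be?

Review. Undersampling is the obvious worry, but your voxels are fine enough.

My concern is that you loosen the specimen by disrupting the very molecules that retain your signal. Anything not independently tethered can then escape, taking its label along. Hot SDS may remove poorly anchored protein with its dye, understating both the old and new pools. Meanwhile PBS limits the swelling needed to separate puncta.

Drop the SDS and expand in pure water. In this gel, lightly anchored, unsoftened sections can stop at about twofold without cracking, probably because of the anchoring, low acrylate and intact tissue together. Use 0.033 mg/ml acryloyl-X for 1 hour, polymerize, trim, and wash three times in water for 1 hour each.

Other labs have mixed results, so please budget one pilot section. Inspect it for damage, and compare landmark spacing and summed, background-subtracted fluorescence in both channels before and after expansion.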